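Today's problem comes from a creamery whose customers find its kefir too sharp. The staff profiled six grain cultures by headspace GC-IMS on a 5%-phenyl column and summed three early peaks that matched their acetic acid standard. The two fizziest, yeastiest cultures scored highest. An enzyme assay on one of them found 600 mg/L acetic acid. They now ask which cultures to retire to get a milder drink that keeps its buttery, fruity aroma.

Before retiring anything, establish what that score measures. Ethyl acetate and diacetyl can together imitate three acetic acid peaks in retention and drift time, so the creamery might discard its most aromatic cultures. The assay settles nothing about peak identity, because even 700 mg/L can escape IMS detection in kefir.

Have them run the acid, ethyl acetate, diacetyl and ethanol separately. Laboratories differ on whether the overlap occurs, and the evidence is thin, so their own standards must decide.

Then comes the crucial test. They should measure a similar ferment with little yeast activity and at least as much assayed acid. If the peaks are missing there, the acid probably isn't their source. They should tentatively rename only those matching the aroma standards and seek GC-MS confirmation.

Where diacetyl overlaps the acid, they can try a polar column or, hardware permitting, a drift tube near 120 °C, then recheck all standards and an ethanol-rich kefir.

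Finally, they should rank all six cultures by assayed acid. That ranking can inform which ones go.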